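A 3xFLAG tag adds some 22 residues to a secreted fungal protein only about 80 long. The fusion can arrive in the correct compartment and be wholly inactive, while a related protein tolerates the same tag. The reason is unknown, but it warns our users that each pairing of a small carrier and a sizeable label needs its own functional test.

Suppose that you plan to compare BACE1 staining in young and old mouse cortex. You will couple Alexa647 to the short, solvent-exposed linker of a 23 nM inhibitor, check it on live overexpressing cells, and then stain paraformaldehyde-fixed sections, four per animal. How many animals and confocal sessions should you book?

Those numbers depend on another small carrier with a sizeable label. Staining live cells, like reaching the right compartment, can be achieved by a badly impaired molecule. This conjugate passes that check, yet fails after fixation and on endogenous enzyme in sections. Extra animals would only measure background more precisely, and you could miss a real effect of age.

Choose the dye for binding first, even in autofluorescent old tissue. On this inhibitor, the rhodamines Alexa488 and Alexa568 give probes over 100 times as potent as Alexa647 does. Make the Alexa488 version and book a single pilot session with fixed sections from a few animals of each age. Titrate from 100 to 300 nM, including neighbouring sections preblocked with 2 µM unlabelled inhibitor. Then calculate animals and sessions from the variation between mice in the blockable signal.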